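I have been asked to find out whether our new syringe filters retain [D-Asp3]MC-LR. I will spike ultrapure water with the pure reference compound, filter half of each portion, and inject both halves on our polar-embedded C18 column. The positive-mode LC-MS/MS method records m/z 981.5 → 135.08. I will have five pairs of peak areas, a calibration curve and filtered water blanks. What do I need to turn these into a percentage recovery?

My first thought is whether that transition is selective enough. In some biological extracts it is not. Isomers missing an Adda backbone methyl overlap [D-Asp3]MC-LR on this type of column and give the same precursor and fragment, so they are counted with it. With an extract, I would compare sample and standard for 553.3, 361.2 and 585.3 under the peak before trusting the number.

Here, though, the vials will contain only ultrapure water and a pure compound. Nothing supplies those isomers, so the usual transition measures just what I added. Moving to 539.3 would mean validating a weak ion for no benefit.

I will confirm that the blanks are clean and that the responses lie within the calibration range. Then I will convert areas to concentrations and calculate recovery for each pair as 100 × filtered concentration ÷ unfiltered concentration. I will report the mean and spread of the five values, using 981.5 → 135.08 as planned.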